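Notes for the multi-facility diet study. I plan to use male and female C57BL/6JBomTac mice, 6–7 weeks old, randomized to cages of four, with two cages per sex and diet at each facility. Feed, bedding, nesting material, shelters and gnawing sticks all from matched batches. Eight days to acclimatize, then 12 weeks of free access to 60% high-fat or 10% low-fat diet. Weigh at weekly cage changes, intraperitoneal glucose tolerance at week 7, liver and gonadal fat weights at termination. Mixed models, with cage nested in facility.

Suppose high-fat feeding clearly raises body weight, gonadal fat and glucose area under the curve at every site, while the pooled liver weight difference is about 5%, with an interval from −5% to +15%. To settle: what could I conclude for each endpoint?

With four mice per cage, I wonder whether dominance, especially among males, could spread out weights and glucose responses enough to hide a diet effect. That noise would have to rival the effect itself, and three endpoints already separate clearly at every site. Hierarchies occur on both diets, and the model carries within-cage and between-cage variation into its intervals. They might widen the liver interval a little, but I see no reason to think they conceal a large change.

I also ask whether liver weight could be mistaken for liver fat. Lipid can rise severalfold while adding only a few percent to organ mass, and glycogen and water vary too, so that distinction matters for the wording.

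I'd conclude that high-fat feeding increases body weight and gonadal fat and worsens week 7 glucose tolerance under this protocol, reproducibly in direction across these facilities, though not necessarily by equal amounts. For liver weight, I'd report an estimated 5% increase, compatible with anything from a 5% decrease to a 15% increase. That establishes neither an increase nor the absence of one, but argues against average enlargement much beyond 15%. Whether steatosis developed would take histology or a triglyceride assay.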